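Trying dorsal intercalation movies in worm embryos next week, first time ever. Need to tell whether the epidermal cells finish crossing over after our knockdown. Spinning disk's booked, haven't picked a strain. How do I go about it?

I'd use a DLG-1::GFP junction strain, such as FT63 from the CGC, which outlines the cells so you can see whether each tip reaches the opposite seam cells. AJM-1::GFP also works, while an epidermal membrane or actin reporter is better for protrusions. Order today or borrow locally.

1. Prepare knockdown and control mothers together. For feeding RNAi, start L4s 24 to 48 hours ahead.
2. Cut adults in M9, transfer embryos to a 5% agar pad, add a coverslip and seal. Gentle compression helps them present their dorsal or ventral surface, so mount plenty and pick dorsal views.
3. Start about four hours after first cleavage at 20°C, as the two dorsal rows appear.
4. With a 60x objective, image the upper 12 to 15 µm in 0.5 to 1 µm steps, every two to three minutes for three hours. Try low laser power and 100 to 200 ms exposures, accepting a dim early signal.
5. Score the fraction of cells that cross and the time taken, aiming for 15 to 20 embryos per condition over three sessions. Follow them through enclosure to separate delay from failure.

Do a control-only practice run and keep the slide humid overnight. If those embryos don't hatch, reduce the light or compression. Collect DIC too, so you can follow crossing nuclei if the GFP is faint.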